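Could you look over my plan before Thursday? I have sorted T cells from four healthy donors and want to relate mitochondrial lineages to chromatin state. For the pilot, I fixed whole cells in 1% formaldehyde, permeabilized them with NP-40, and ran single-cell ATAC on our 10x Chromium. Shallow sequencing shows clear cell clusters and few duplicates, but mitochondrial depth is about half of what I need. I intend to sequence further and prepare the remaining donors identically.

Your plan is sound, and I would keep the preparation. Formaldehyde becomes a concern when this protocol is moved to DNBelab C4, where mitochondrial recovery is poor, perhaps because crosslinks obstruct amplification after encapsulation. There I would switch to cold absolute methanol before buying reads. You are using Chromium, the platform for which the formaldehyde protocol was developed, and methanol's advantage on C4 does not establish one on yours.

First, sequence the pilot further. Its low duplication suggests that many molecules remain unread. Budget somewhat more than twice your present total, since duplicates will increase with depth.

Next, align to a reference in which nuclear copies of mitochondrial DNA are masked. After removing duplicates, confirm that cells reach your mitochondrial target and have several thousand unique nuclear fragments each.

Then process the remaining donors with the same fixation, so that their results stay comparable. If a lineage rests on a very rare variant, verify it with a sensitive independent assay, because coverage alone will not make that call reliable.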